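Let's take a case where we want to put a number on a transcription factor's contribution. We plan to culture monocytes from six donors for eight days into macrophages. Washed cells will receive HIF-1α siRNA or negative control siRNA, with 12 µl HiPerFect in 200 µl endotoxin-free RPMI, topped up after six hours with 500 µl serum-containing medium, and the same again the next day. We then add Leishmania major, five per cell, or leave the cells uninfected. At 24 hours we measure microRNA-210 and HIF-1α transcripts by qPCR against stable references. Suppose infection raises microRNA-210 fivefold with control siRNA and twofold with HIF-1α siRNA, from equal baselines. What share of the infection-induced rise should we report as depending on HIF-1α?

The quantity to divide up is the rise above baseline. With uninfected cells set to one, infection adds four units under control siRNA and one unit under HIF-1α siRNA. Knockdown therefore removes three of four units. Comparing five with two directly would give 60%, but that wrongly counts the baseline as part of the response.

One concern is that two rounds of lipid and siRNA could activate the macrophages, altering parasite uptake or the response to infection. Both arms receive the same treatment, however, and each has its own uninfected reference. To explain the result, the HIF-1α duplex would have to perturb the cells so differently from the control that it removed most of the induction while leaving the baseline untouched. Sequence-specific effects exist, but that is much less likely than the direct explanation, since microRNA-210 is a well-established HIF-1 target. The equal baselines and intact fivefold induction in controls also argue against gross disturbance. Any shared activation would mainly limit how exactly the figure carries over to untransfected cells.

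A second concern is incomplete knockdown, which is usual in primary macrophages. Residual HIF-1α could support some of the remaining rise. For illustration, if 80% of its activity were removed and the response were proportional, the true dependence would be about 94%. This affects the interpretation of the remainder without undermining the measured loss. A numerical correction would be unjustified, because HIF-1α is controlled largely through protein stability and its transcript is an imperfect measure of activity.

The figure to report is about 75% of the infection-induced rise, from (5 − 2)/(5 − 1), calculated within each donor and presented alongside the knockdown achieved. It is the share lost on HIF-1α knockdown under these conditions and probably a conservative estimate of full dependence. The remaining 25% should not be labelled HIF-1α-independent.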